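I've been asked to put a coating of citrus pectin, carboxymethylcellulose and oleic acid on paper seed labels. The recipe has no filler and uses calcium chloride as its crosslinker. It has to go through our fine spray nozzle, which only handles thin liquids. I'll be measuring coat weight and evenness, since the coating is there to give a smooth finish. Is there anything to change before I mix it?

I would reconsider the salt if I were after the lowest dry oxygen permeance. Equimolar calcium propionate or acetate beats chloride there, though labs' results vary and I'd want a chloride control. But these labels have no oxygen requirement, and the liquid must pass through a fine nozzle. Either alternative could make the blend up to twice as viscous, which would only hinder spraying. Chloride gives me the thinner solution I need. I'll mix the recipe as written, spray a few labels, and record coat weight and evenness.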